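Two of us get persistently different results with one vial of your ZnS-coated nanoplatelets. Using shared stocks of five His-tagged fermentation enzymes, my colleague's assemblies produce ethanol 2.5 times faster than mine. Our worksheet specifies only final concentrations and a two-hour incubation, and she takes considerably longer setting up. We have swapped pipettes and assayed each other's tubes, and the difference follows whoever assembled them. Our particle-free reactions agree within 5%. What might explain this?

My best bet is that you add things in a different order or at different intervals. Her longer setup suggests that she adds the enzymes one at a time, perhaps in pathway order, and lets each bind, while you add them quickly or premix them. His tags bind ZnS tightly and multimeric enzymes bridge platelets, so order probably decides which enzymes get surface and which become neighbors. Identical final concentrations can then give quite different clusters, with pathway order tending to give more flux than premixing, and reverse order less. Without particles, that history wouldn't matter.

Watch each other assemble a batch, noting the order, pauses, mixing and when the platelets and buffer go in. Then each follow both routines, in triplicate. If the faster rate follows her routine, run her order without pauses to see which part matters. Unless she already does so, also try buffer and platelets first, then the enzymes in pathway order, about 10 minutes apart. This doesn't help every cascade, so check it against a premix.

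The next possibility is that her slower setup simply gives more time for binding and clustering. Extend your incubation to match her total time, and keep that change if it closes the gap. Less likely, your platelets are aggregating on contact with concentrated enzyme stocks. Adding buffer first and mixing gently after each addition should prevent that.

If the difference persists, pellet both preparations and compare supernatants by SDS-PAGE or activity. Try loading earlier whichever enzyme yours leaves unbound, keeping the change only if the ethanol rate improves.

In the meantime, use her method, and write the sequence, intervals, temperature and mixing into the worksheet, including exactly when the two hours begin.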